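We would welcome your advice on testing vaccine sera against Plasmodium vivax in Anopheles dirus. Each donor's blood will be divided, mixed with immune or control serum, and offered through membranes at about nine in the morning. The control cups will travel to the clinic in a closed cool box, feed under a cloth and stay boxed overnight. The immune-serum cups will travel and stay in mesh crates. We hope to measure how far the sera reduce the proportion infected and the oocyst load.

Give both serum groups the same carrier, the same covering at the feeder and the same overnight housing. If you need several carriers, use one kind and put both groups in each. As drafted, serum is confounded with enclosure.

The concern comes from Anopheles coluzzii membrane-fed Plasmodium falciparum. Those kept in dark enclosures before, during and after the meal are infected more often and have more oocysts than those under normal lighting, although feeding time is the same and meal size does not detectably differ. If your mosquitoes respond similarly, boxing only the controls could flatter the vaccine.

The effect is known for one colony and one cultured strain fed in the afternoon. It is not established for your species or morning feeds, but do not assume they are unaffected. To find out, split one untreated cohort between dark enclosure and normal lighting, and feed both halves simultaneously from the same blood. Repeat over several feeds, comparing the proportion infected and oocyst counts within each.

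The serum study need not wait for that answer, so begin it with every cup housed alike.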